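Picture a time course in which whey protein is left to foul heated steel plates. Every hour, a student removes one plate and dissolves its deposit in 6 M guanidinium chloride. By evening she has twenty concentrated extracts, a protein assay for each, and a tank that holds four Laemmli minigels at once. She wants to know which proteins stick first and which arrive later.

Guanidinium precipitates the detergent in SDS gels, yet enough protein can still enter to give Coomassie bands. She can therefore skip twenty cleanups, though an uninterrupted run would leave the wells obstructed. She dilutes every extract to 3 M so that lanes run alike, adds a quarter volume of 5× Laemmli buffer, boils and loads. She holds 80 V until solid appears in the wells and the dye enters the stacking gel. Only then, with the power off, does she flush the wells and renew the buffer in each gel compartment, before finishing normally.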